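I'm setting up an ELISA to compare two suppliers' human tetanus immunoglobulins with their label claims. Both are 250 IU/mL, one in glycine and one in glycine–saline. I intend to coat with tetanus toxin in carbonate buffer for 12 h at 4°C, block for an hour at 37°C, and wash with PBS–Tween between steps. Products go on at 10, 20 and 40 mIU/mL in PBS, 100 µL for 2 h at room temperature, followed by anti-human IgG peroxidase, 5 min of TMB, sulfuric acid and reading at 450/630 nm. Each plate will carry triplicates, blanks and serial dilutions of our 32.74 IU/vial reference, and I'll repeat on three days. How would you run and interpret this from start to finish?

This assay relies on human IgG binding the coating similarly in samples and reference. Your products are purified human IgG, so they suit it, provided the reference is also human, as an equine antitoxin would be poorly detected.

Excipients could in principle alter binding, but you are diluting 6,250 to 25,000 times. Roughly 0.3 M glycine falls below 50 µM, and the saline difference vanishes into PBS, so neither should matter. Adsorption to tubes is a modest concern at a few µg/mL of total IgG, so dilute freshly in low-binding tubes and treat the reference identically.

Run it as planned. Reconstitute the reference in a known volume, bracket your samples with about 2.5 to 80 mIU/mL, and dilute the products stepwise. Keep TMB timing uniform, subtract the 630 nm reading and blanks, and fit a four-parameter curve per plate. Multiply in-range results by 25,000, 12,500 or 6,250, checking that they agree within roughly 15 to 20% and parallel the reference.

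Report each product's geometric mean across days, with its interval, as a percentage of 250 IU/mL. Expect both to be near or above the label, since overfill in potency is common. Differences reflect binding antibody, which is a reasonable proxy for neutralising potency.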